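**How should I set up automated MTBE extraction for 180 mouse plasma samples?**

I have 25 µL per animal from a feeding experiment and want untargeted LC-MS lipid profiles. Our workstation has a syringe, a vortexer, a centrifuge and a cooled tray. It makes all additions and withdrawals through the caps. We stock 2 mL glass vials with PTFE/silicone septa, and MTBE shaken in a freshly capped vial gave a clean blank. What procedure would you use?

**Best answer**

Your spectra will come from everything the MTBE dissolves, including whatever it reaches in the cap. Repeated punctures crack the PTFE face, and vortexing washes solvent over the silicone behind it. The resulting polysiloxanes can suppress ionization and use up fragmentation scans. Your blank was clean because its septum was intact.

1. Above all, switch to plain PTFE discs without backing. Expect polysiloxane peaks to fall by roughly two orders of magnitude. Red rubber backing helps much less, and pre-slit septa probably won't help because the slit exposes silicone.

2. Install a conical side-port needle (point style 5). Blunt needles sometimes core the discs, and conical bottom-port needles can still clog.

3. Add labeled internal standards before extracting. Hold waiting vials at about 4°C and avoid delays, since the holes stay open. Don't rely on pierced discs for storage.

4. Bring 25 µL of plasma to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge and collect about 520 µL of upper phase.

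5. Repeat with 600 µL of pure MTBE and collect about 860 µL. Omitting this loses phospholipids and lysophospholipids, and premixed MTBE/methanol/water can separate in its reservoir. Adjust the draws to your actual layers, finally leaving about 100 µL of organic phase above the interface.

6. Take blanks through every puncture and vortex with both closures, and compare the series of peaks spaced 74.019 Da apart. Look for debris and leaks, and weigh pierced vials before and after your longest wait to assess evaporation.

7. Measure recovery, linearity, precision and carryover before using the mouse samples. Triglycerides and cholesterol esters may recover least well.

The evidence comes from one platform, so let your blanks show what you gain with your supplier and puncture count. Lower background does not guarantee more identifications.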